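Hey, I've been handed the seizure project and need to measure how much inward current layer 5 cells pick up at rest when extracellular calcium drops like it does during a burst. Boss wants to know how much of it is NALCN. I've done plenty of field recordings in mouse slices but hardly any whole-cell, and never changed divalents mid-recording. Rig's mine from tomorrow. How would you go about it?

I'd hold cells at −70 mV and measure the holding current as calcium falls from 1.2 to 0.1 mM, roughly the extreme during seizures. Keep magnesium at 1 mM. Spend the first few days getting stable 30 minute recordings without changing solutions.

Use 300 µm slices at 32 °C and 3 to 5 MΩ pipettes with a cesium methanesulfonate internal. Add 10 µM NBQX, 50 µM D-AP5, 10 µM gabazine and 2 mM CsCl to block synaptic currents and Ih. Wait ten minutes after break-in, then record five minutes of baseline, low calcium until it plateaus, and washout. Repeat in 1 µM TTX, since voltage-gated sodium channels may carry most of the total. Keep access below 20 MΩ and reject changes over 20%.

For NALCN's share, the best evidence is comparing the shift in TTX with conditional knockout or shRNA cells, so ask about mice or virus now. Meanwhile, repeat with NMDG replacing sodium to establish sodium dependence. Block by 10 to 100 µM gadolinium is supportive but nonselective, and needs a HEPES bath because it precipitates with phosphate and bicarbonate.

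Low calcium may also recruit a gadolinium-sensitive outward current that masks NALCN at rest, so add 50 ms steps from −100 to −50 mV without leak subtraction. If the gadolinium-sensitive shift reverses well below 0 mV, estimate NALCN at −70 as 0.7 times the −100 value. That assumes a pure, ohmic NALCN current and could err either way, so report the measured shift too.

Plan for tens of picoamps. Low calcium can loosen seals and mimic your signal, so seal in normal calcium and trust only reversible shifts. Perfuse at 2 to 3 mL/min, time the exchange with dye, and ground through a KCl agar bridge.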